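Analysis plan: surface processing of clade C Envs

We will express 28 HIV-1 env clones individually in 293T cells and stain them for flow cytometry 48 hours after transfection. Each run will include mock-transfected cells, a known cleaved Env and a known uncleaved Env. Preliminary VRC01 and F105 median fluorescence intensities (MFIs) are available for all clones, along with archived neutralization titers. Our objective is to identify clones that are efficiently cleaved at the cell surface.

Expression will be established independently of the CD4 binding site, using both 2G12 and PGT121 in case a clone lacks one epitope. Neither VRC01 staining nor the VRC01/F105 ratio will be grounds for exclusion. Shielding by the 197 glycan can push both signals toward background on a well-expressed, cleaved Env. The archived titers cannot exclude this, since neutralization can coexist with marginal staining.

**Scoring.** We will titrate cleavage-dependent PGT151 and PGT145 and non-neutralizing F105, b6 and 39F. PG9 will not substitute for PGT145 because it can bind uncleaved Env equally well. Each antibody will receive a separate score:

Score = (antibody MFI − its mock MFI) / (marker MFI − its mock MFI).

Cutoffs will come from the two control Envs, normalized to the same marker as the clone.

**Classification.** Clones with high PGT151 and low non-neutralizing scores will be retained. Those with high non-neutralizing scores will be excluded as uncleaved or open. Expressed clones low on both will be called unresolved. PGT145 binding will count as support, but its absence will not disqualify a clone.

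**Matched mutants.** Retained and unresolved clones will be compared with their own cleavage-defective versions. Increased non-neutralizing binding at unchanged expression will indicate that the epitopes were present but concealed. The increase may be only about twofold.

**Confirmation.** Plasma membrane Env will be immunoprecipitated with a cleavage-independent antibody that recognizes the clone. We will require gp120 with little gp160, blotted beside an uncleaved control. Shedding induced by soluble CD4 will be supporting evidence only.

**Follow-up.** Cleaved clones with poor VRC01 staining and the 197 glycan will be tested as N197D expression constructs. We will look for restored binding, preserved quaternary antibody binding and low 17b binding.

**Limits.** This approach rests on narrow clade B evidence, with no established cutoffs, rate of shortcut failure or immunization benefit. Our blots will check its performance in clade C. Soluble forms will require separate evaluation.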